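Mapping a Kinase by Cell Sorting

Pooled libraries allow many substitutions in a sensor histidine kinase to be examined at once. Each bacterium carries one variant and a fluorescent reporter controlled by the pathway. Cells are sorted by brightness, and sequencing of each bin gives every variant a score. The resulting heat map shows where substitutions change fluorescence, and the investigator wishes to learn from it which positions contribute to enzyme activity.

A wild-type score shows only that enough activity remains to control the promoter. Once the response saturates, weak and healthy kinases sort together, and neither deeper sequencing nor abundance measurements can separate them. Before declaring a position unimportant, purify its variant and follow autophosphorylation with [γ-32P]ATP over the linear period. Divide its slope of background-corrected label per protein by the wild-type slope. A clearly reduced ratio identifies an important residue, whatever the heat map shows. Describe normal-scoring variants you have not assayed as sufficient for reporter control, with their kinase contribution undetermined.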